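An ecologist would naturally assume that phenylalanine keeps its nitrogen isotope signature along a food chain while glutamic acid grows heavier, so that their difference reveals feeding level. In plants that live on fungi, however, phenylalanine becomes heavier too, probably through the plant's metabolism. The difference collapses, and the plants appear to feed themselves.

A leaf physiologist similarly trusts the reducing agent DTT to give a peroxide sensor's lowest reading. Where redox balance is altered, DTT can raise the reading, probably by triggering peroxide formation, and oxidation is underestimated. In each case a supposed fixed point responds to the biology under study.

**Worked case**

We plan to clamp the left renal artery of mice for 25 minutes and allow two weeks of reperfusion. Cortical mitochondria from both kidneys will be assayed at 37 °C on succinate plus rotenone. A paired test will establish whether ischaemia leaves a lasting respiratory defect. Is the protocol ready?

Here too the benchmark is exposed to the process being measured, so any shared change will drop out. The right kidney corresponds to phenylalanine and to the sensor's minimum. It receives circulating signals from the injury and may filter more. If its respiration declines, lasting damage could pass for recovery.

After 14 days of one-sided ureteral obstruction, mouse mitochondria can be substantially impaired in both kidneys, and only sham-operated animals reveal the full effect. That is grounds for checking the clamp model before trusting its control. Add mice that undergo surgery without clamping, harvest them at two weeks, and process all three kidney groups together at equal protein concentration. Estimate all three contrasts with confidence intervals, using clamped versus sham for the lasting defect.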